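Exon arrays are meant to reveal splicing by subtracting each gene's expression change from its exons' changes. When IterPLIER summarises genes and PLIER summarises exons, the gene changes come out too large, probably through favouring bright probes. Exons in falling genes then look spuriously included.

Viral entry screens often divide by infection with a standard envelope, VSV-G. Some cell lines resist that envelope alone, probably by blocking its route, so other envelopes score too highly. Either way, the baseline's own behaviour gets reported as biology.

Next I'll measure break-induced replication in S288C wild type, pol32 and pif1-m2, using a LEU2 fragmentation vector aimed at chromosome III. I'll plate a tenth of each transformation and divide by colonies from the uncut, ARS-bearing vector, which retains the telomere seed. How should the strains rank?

Any ranking assumes that my baseline is indifferent to genotype, and wherever it dips, the score will swell. The circle is my VSV-G or gene estimate. It works in pol32, but a shortfall in pif1-m2 could lift that defective strain towards wild type.

I may get no rank for it at all. Seed-bearing circles can fail completely in pif1-m2 without needing repair, probably because of the repeats, so neither reanalysis nor heavier plating is a dependable cure. I'll substitute 100 ng of a seed-free LEU2 CEN/ARS plasmid for every strain. Both mutants should then fall below wild type, which I must remeasure, since a better-transforming control lowers every ratio.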